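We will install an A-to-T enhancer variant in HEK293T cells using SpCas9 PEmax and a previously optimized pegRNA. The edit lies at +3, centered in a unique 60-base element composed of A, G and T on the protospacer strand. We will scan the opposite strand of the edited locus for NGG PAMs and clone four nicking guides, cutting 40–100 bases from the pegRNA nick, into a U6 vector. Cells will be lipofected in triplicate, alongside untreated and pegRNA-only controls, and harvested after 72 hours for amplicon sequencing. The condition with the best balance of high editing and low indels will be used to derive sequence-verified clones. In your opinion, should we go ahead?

The base composition is what I want to work through first. Choosing a nicking guide normally depends on NGG sites being scattered along both strands. This element has no C on the protospacer strand, so its opposite strand has no G and cannot contain an NGG PAM. An A-to-T edit does not change that.

Does that gap reach the intended nicks? With the edit centered at +3, the element runs from roughly 27 bases upstream of the pegRNA nick to 33 bases downstream. Cas9 cuts three bases from its PAM, so guides nicking 40–100 bases away would use PAMs in the flanking DNA. Nothing stated suggests those flanks are unusual. At balanced composition, I would roughly estimate seven candidates across the two windows, fewer if they are AT-rich, and the planned scan will settle the number before cloning.

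The composition does rule out an NGG-based PE3b guide, whose spacer must overlap the edit and whose PAM would therefore fall inside the element. However, the proposed distances describe ordinary PE3, so the plan does not depend on that option. PE3 can generate indels when both strands are nicked together, but amplicon sequencing against the pegRNA-only control measures that cost. If no second nick helps enough, the optimized pegRNA alone remains available.

I also wonder whether a three-letter sequence could confuse amplification or alignment. The element is unique and short enough to read through from its flanks, so that seems unlikely. HEK293T cells may carry extra copies of the locus, making partially edited clones plausible, but the planned sequence verification should reveal remaining wild-type alleles.

I would go ahead as planned. I am fairly confident that the PAM-free stretch poses little risk, because the nicking window lies beyond it.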